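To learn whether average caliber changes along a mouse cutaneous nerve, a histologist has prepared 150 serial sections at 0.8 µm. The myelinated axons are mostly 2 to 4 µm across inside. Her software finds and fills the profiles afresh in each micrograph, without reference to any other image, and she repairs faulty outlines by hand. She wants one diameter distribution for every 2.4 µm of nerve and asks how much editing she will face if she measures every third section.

Each repair originates within a single image. With N profiles per image, M images and a faulty fraction q, the expected number of repairs is NMq. Spacing would affect q if seeds were carried between sections, because thin axons slip away from those seeds often enough to make sparse sampling increase the total. Here every image is processed independently, so q does not depend on the gap. Reducing M from 150 to 50 therefore cuts the editing to about a third. She should proceed as intended, converting each inner area to a diameter with d = 2√(area/π).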